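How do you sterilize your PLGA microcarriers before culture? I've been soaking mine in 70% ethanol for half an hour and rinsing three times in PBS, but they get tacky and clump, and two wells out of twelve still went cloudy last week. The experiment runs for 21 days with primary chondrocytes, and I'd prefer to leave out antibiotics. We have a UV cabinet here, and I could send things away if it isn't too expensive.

For 21 days without antibiotics, I'd send dry aliquots away for gamma irradiation, typically 25 kGy, sealed and preferably on dry ice. Ethanol explains both problems, because it plasticizes PLGA and doesn't kill spores. Irradiation lowers the molecular weight and speeds degradation, so treat the whole study's supply together. Ask university or hospital facilities about sharing a run, and check that they can reach that dose.

If that proves impractical, these are the alternatives:

- Peracetic acid is the best in-house option because it kills spores. Try 0.1% in water for one to three hours at room temperature, rinse thoroughly with sterile PBS and soak overnight in medium. Check the morphology on a small portion first.
- Aseptic preparation from filtered solutions suits carriers you make yourself, particularly with a sensitive payload.
- Ethylene oxide works, but its warmth and humidity can fuse PLGA, and it needs long aeration.

UV won't reach pores or shaded surfaces, so don't rely on it, and don't autoclave. If the sterile carriers float, wet them in medium under gentle vacuum through a sterile vent filter.

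Before committing chondrocytes, incubate treated carriers in antibiotic-free medium for 7 to 14 days beside wells containing only medium and the rinse PBS. Cloudiness only with carriers implicates the treatment, while cloudy controls point to reagents or handling.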